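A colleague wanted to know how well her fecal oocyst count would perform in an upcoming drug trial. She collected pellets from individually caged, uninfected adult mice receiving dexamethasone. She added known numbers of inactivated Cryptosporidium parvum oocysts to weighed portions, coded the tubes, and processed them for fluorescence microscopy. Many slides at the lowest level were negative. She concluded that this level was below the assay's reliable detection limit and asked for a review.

Her interpretation is sound. Individual caging deserves suspicion when the oocysts come from an infection, since immunosuppressed mice kept alone can shed less often and far less heavily than mice kept in fours. Negative slides may then reflect a weak infection even though the assay works well.

Here, however, the oocysts came from a pipette. The donors supplied only the fecal material, so their housing could not change how many oocysts entered each tube. The missing oocysts reflect processing losses, counting errors or the small fraction of each sample examined.

She should finish the validation in the usual way. At each level, she should correct for dilution and the volume examined, then divide the estimated number by the number added to obtain recovery. She should also record the fraction of replicates that test positive and confirm that unspiked blanks are negative. The lowest level detected in at least 95% of an adequate set of replicates gives a working detection limit. There is no need to rehouse the donors or collect new pellets.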